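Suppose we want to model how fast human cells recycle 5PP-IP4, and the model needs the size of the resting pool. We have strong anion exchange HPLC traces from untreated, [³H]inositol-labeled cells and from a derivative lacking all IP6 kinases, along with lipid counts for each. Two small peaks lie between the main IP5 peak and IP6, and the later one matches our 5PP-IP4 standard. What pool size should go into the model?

These traces record tritium in whatever elutes, and an unidentified species appears to elute with 5PP-IP4. Removing the kinases can therefore shrink that peak sharply, even in resting cells, without erasing it. Integrate it apart from the earlier peak, I(2,3,4,5,6)P5 or its enantiomer, whose rise in the knockout would hide the fall. Normalize to lipid counts and divide knockout by wild type to get R. Your model gets the wild-type peak multiplied by 1 − R, assuming the contaminant stays constant. Evidence across cell lines is lacking, so measure your own R.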